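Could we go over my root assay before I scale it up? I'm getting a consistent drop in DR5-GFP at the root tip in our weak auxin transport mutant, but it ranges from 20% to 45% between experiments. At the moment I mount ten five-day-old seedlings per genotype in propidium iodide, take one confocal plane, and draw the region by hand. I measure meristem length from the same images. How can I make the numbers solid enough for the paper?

A drop in every experiment is encouraging, and 20% to 45% isn't surprising with ten roots. The biggest avoidable noise is probably the single plane, because a few microns of focus error can miss the DR5 maximum.

Take a stack at 2 µm steps through the quiescent center and columella, using the same total depth for every root. Sum the slices, subtract background, and measure a fixed-size region anchored on the quiescent center. Place it using the PI channel with filenames blinded. Fix the laser power, gain, pinhole and zoom, with no saturation in the brightest wild type, and let the lasers warm up first.

Grow both genotypes on the same vertical plates, using seed from parents grown together, and confirm that both are homozygous for the same reporter insertion. Image at the same time of day, alternating genotypes. Mount only three or four seedlings at once, after about a minute in 10 µg/mL PI, because time lying on the slide can redistribute auxin and damage cells. Decide beforehand to exclude roots with PI-flooded tips.

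For meristem length, use the median plane and measure from the quiescent center to the first cortex cell that is twice the length of its predecessor. Count those cortex cells too, to separate cell number from size. Take a second image if the boundary falls outside the field. In the first sowing, also measure both genotypes without DR5-GFP, since a reporter line could modify a weak mutant while leaving wild type normal. If the mutant's effect differs, report meristem length from the reporter-free plants and recheck the DR5 drop with an independent insertion.

I'd run four independent sowings with 15 to 20 roots per genotype. Analyze log intensity with experiment as a block, or simply run a paired test on the experiment means of the logs. Report the percentage drop with its confidence interval, and plot every root colored by experiment. Keep the old data as a pilot.

Finally, check whether the mutant's columella is smaller, since fewer expressing cells would also lower the total. DR5 reports auxin response, so add R2D2 if you want to argue that auxin levels themselves are lower.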